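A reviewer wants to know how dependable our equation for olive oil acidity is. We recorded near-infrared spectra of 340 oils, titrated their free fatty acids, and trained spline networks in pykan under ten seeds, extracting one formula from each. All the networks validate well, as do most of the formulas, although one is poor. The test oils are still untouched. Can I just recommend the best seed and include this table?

Each row in your table arises from training followed by a separate conversion, which matches elementary functions to the splines. That matching appears sensitive to floating-point differences, so your best and worst rows could change on rerunning even though their networks don't.

1. Immediately before converting, forward all calibration oils through the pruned network to refresh its cache. Afterwards, tune the constants together for around 200 steps without sparsity regularisation.

2. Most importantly, run the best, the worst and another seed about six times apiece, within one session and in new ones. Verify that the networks agree, and keep every formula as it appears.

3. Record validation accuracy for network and formula, term count, and fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², where e denotes formula predictions and n network predictions. Treat values below roughly 0.5 as failures. This limit is weakly established, and passing doesn't guarantee accuracy.

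4. Select a saved formula, then test it. Show the reviewer its coefficients, seed and test score, with separate within-seed and between-seed medians, ranges and failure counts.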